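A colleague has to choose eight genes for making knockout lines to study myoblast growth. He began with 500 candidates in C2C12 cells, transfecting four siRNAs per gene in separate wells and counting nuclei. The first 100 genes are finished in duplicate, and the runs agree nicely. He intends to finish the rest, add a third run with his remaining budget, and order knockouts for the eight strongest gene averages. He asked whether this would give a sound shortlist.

The weak point is that no independent sequence tests the shortlist before months of cloning begin. Off-target effects recur in every run, so neither close duplicates nor a third repeat can exclude them.

He can pay for that test by changing format. One well containing all four siRNAs can score a gene at least as reproducibly as his four-well average. He should mix them equally at his usual single-siRNA total, such as 20 nM, and screen twice independently.

His finished genes offer a useful check, because findings on pooling conflict and may not carry over to myoblasts. He should rerun them as duplicate pools, correlate both formats against the mean of another manufacturer's siRNAs, and bootstrap over genes. Unless singles are clearly superior, the remaining 400 genes need 800 wells rather than 3,200.

Provided most genes do little, he can convert log2(count + 1) to robust z scores within plates and rank the duplicate means. The savings should fund new, individually tested siRNAs against the leading genes, and those results should decide the eight knockouts.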